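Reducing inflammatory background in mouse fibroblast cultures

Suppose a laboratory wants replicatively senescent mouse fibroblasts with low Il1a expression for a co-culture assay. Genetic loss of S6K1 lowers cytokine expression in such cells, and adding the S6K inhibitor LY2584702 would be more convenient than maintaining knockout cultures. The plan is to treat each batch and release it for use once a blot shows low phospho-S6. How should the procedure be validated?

Measure Il1a mRNA in a pilot, beside combined S6K1/2 knockdown, before releasing any batch. The blot confirms that the drug is acting, but cannot certify low cytokines. In RAS-senescent human IMR90 cells, LY2584702 suppresses phospho-S6 with just a small fall in IL1A and IL1B, whereas knockdown and mTOR inhibition achieve more. Whether mouse cells share this mismatch is an open question, which the pilot answers for your cultures. The expectation for genetic S6K1 loss remains sound.

Treat parallel cultures on one timetable with vehicle, drug, scrambled siRNA or siRNAs against both mouse kinases. Include 25 nM Torin1, an mTOR inhibitor, as a further comparison. Collect protein and RNA on the same day. Adjust dosing if phospho-S6 survives the drug, and investigate the controls if knockdown and Torin1 fail to lower Il1a.

Adopt the inhibitor if its measured effect on Il1a is large enough for the co-culture. If only knockdown gives the reduction you need, prepare the cells by knockdown.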